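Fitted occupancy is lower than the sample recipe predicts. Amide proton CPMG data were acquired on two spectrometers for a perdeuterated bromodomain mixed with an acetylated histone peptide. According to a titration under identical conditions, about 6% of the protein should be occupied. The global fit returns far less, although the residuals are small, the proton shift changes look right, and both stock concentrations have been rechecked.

Suspect the equal-R2 assumption. Motion between bound conformations adds relaxation that this model misreads as lower occupancy, leaving |Δω| intact. Apparent affinity may weaken tenfold, although the typical error is not established. Pocket resonances that stay broad in excess peptide support this diagnosis, especially if warming restores them.

Calculate occupancy as [S − √(S² − 4PL)]/(2P), where S sums total sites P, total peptide L and the titration Kd. Keep it constant, and release the bound R2 for every residue and field in a Bloch-McConnell fit. Confirm that the largest values belong to the broadened resonances.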